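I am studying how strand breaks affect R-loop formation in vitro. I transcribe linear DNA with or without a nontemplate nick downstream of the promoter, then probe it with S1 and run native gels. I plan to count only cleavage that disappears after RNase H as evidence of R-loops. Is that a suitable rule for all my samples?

Add RNase H and S1 together, and look for increased cleavage of the nicked DNA. Its displaced strand can fold on itself and stay there, so removing RNA exposes the template to S1. Your rule would discard this signal.

Use an S1 dose that barely cuts nicked, untranscribed DNA. Expect a sharp fragment ending at the nick plus a smear of downstream fragments, both weak if you omit the nick, transcription or either enzyme. Evidence across sequences is lacking, and poorly folding strands may reanneal, so check hybrids independently by S9.6 supershift.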